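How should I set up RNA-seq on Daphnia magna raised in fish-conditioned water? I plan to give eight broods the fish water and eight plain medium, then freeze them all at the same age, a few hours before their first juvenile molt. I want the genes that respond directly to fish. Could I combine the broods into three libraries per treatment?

Give each brood its own library. In Daphnia pulex clone R9, same-age broods at that stage form two expression groups that differ more than predator-exposed and control broods do. If magna does likewise, an uneven draw could pass for a fish response.

Color a principal component plot by treatment and the premolt genes kkv and nvd1. If their levels are uniform, proceed normally. If they separate completely by treatment, first try timing spare broods' molts. If they mark groups containing both treatments, compare within one, adjust for the markers, and report uncorrected results too.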